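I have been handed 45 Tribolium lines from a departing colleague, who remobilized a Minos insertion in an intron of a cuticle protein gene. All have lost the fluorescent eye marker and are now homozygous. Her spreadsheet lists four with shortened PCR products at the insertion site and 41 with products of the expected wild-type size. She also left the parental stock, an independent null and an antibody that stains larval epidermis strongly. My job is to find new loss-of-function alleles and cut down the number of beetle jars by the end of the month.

Clearing out the 41 would be quickest, but what has she actually measured? She knows the approximate length of one short stretch of DNA. I need to know whether the protein is made. In Drosophila, complete Minos excision with intact exons can coexist with undetectable protein. That rests on one allele, and I have no idea how often it happens in beetles. With this antibody I can look directly, so every jar stays until its line is stained.

I will start by confirming that the epidermal signal disappears in the null. Then I will stain all 45 lines, with wild-type and null larvae in each batch. Exposure must stay below saturation. For each image, S will be mean epidermal intensity minus local background, and I will calculate residual signal as (S_line − S_null)/(S_wildtype − S_null). The scatter among wild-type larvae will set my cutoff.

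Anything repeatedly low stays, regardless of the spreadsheet. Lines with normal staining and no other sign of a lesion can go, apart from a few prospective controls, which must also have normal cuticle. The four short-band lines stay for now, since an inactive protein could retain the epitope.

Next I will cross candidates to the null, and to a deficiency if one exists. I will compare staining and cuticle measurements with the corresponding heterozygotes, keep lines that fail to complement, and attempt cDNA rescue.

After that comes sequencing of the full locus, including every intron. I need the parental chromosome and a verified precise excision beside it, or I will mistake old polymorphisms for new lesions. If I find only a small intronic change, I will check its conservation in related beetles and keep the confirmed allele either way. I cannot call that change causal, since I might have missed a rearrangement. Nor does absent staining prove a complete null, so key findings will need the independent allele too.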